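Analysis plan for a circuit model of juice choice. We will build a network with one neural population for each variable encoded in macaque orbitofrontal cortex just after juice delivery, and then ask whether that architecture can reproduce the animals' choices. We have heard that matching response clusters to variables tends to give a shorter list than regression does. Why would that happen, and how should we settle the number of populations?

One population per variable makes the architecture depend directly on the count. Maximising adjusted mutual information (AMI), with two-cluster solutions excluded, gives roughly half regression's count and different variables, although the methods agree at regression's count.

The cause is unsettled. Correlations among variables, differences between sessions or AMI's penalty on extra variables may conceal real clusters. It is also possible that fewer variables really dominate this window. The methods differ in pooling, stopping rules and possibly timing, and neither count is known to be true.

Before building the network, we will therefore simulate responses from known sets of variables, matching our trial types, correlations, noise and session variability, and run both methods on them. If AMI undercounts, we will try regression's count first and let AMI choose the variables. If it recovers the planted count, we will take a low peak in the recordings seriously and compare both methods within one window.

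We will report the best subset at every size and fix the number of populations only after this test.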